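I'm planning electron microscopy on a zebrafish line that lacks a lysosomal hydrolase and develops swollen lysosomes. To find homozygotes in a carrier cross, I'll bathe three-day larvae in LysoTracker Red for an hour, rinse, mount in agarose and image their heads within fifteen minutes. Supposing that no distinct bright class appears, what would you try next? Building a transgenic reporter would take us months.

Your plan takes a single snapshot, close to the end of loading, of something that normal cells also accumulate. Such a picture says little about how fast the signal drains away, and groups that look identical when full can look quite different later.

Healthy siblings have plenty of acidic compartments, so their fluorescence could be masking your homozygotes. You might then abandon a usable stain, or section the wrong animals. There is a precedent in npc1-null larvae of the same age, which are scarcely brighter than siblings on leaving the dye. Two hours in clean water fades the siblings' olfactory placodes while theirs stay bright, and that is how they are picked. Their enlarged lysosomal compartment is only the presumed explanation, so your line's swollen lysosomes justify a trial without promising success.

I would try the same dye with a delay. Stain at 1 µM for the hour, including known wild types, and rinse three times. Leave the larvae unmounted in individual wells of dye-free egg water, protected from light at 28.5°C. Look at the paired placodes in front of the eyes hourly for three hours, then genotype everyone. If the lingering signal marks homozygotes, choose the wait that recovers most of them with the fewest siblings, and fix larvae selected that way.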